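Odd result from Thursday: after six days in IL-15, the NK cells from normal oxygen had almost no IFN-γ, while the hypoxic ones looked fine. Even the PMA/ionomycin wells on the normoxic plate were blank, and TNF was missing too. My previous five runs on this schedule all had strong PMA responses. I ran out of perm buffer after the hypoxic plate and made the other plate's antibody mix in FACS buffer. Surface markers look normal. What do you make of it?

The FACS buffer is almost certainly the cause. Most cytokine perm buffers use saponin, whose effect is reversible, so it must be present during antibody incubation. Without it, the antibodies can't reach IFN-γ or TNF, while surface staining looks normal. That also explains the blank PMA/ionomycin wells after five good runs.

If you still have the fixed cells in the fridge, restaining is worth trying:

- Wash twice in fresh perm buffer and leave the cells in it for 15 minutes.
- Stain with the cytokine antibodies in perm buffer for 30 minutes at 4°C.
- Wash twice in perm buffer, then resuspend in FACS buffer to acquire.
- Restain any leftover hypoxic cells alongside, and treat the comparison as provisional because their staining histories differ.

Try a PMA well first, since a restored signal confirms the explanation. If the kit buffer hasn't arrived, 0.1% saponin in PBS with 0.5% BSA is a standard substitute.

If no cells remain, repeat the experiment with one antibody master mix for both plates. Should the PMA wells stay blank with proper permeabilization, check whether that plate received its brefeldin A or monensin and its stimulants.

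Either way, exclude Thursday's original cytokine comparison, because it says nothing about oxygen. Surface markers stained before fixation should still be usable.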